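**Preparing quail retina**

Cells do not wait for an experiment to begin before responding to what we do. Drugs that freeze ribosomes are meant to preserve their contacts with other proteins, but harsh treatment can reduce those contacts, probably by making the cell arrest the initiation of translation.

Similarly, plasmid DNA put into primary vascular cells often yields little protein, probably because the cells treat it as an invader and suppress it. In each case, a low reading may record the cells' reaction to the method.

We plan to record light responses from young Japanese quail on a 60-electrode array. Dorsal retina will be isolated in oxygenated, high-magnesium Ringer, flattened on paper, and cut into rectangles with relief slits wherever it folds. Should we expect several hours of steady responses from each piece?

This plan also disturbs live cells just before reading them, with cuts in place of drug or DNA. In chick retina, corners tend to start spreading depression, a depolarising wave that can suppress the whole piece. Quail plausibly behaves alike, so suspect weak responses that misrepresent the species. There is no dose to lower here, so change the outline. The evidence is practical experience in chicks.

1. Select an area that has never folded, even if small.
2. Cut a piece about 2–3 mm across, without slits, and round every corner.
3. Check that no milky front advances and that repeated flashes give stable responses throughout.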